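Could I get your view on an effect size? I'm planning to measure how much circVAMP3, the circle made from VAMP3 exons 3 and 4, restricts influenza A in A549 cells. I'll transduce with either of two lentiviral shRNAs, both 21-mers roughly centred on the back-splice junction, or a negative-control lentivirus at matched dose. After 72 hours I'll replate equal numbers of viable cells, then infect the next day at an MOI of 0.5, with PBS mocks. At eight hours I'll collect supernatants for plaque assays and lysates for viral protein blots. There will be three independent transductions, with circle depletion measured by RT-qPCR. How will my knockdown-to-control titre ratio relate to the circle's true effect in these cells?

Because linear VAMP3 contains both exons and encodes a trafficking protein, the first thing to consider is whether your hairpins would silence it too. A centred 21-mer has only about 10 or 11 contiguous matching bases at either corresponding site in the messenger, well short of the pairing needed for efficient Argonaute cleavage. Substantial loss would require the neighbouring linear exons to resemble the other half of the junction, or unusually strong seed-mediated repression. I think that is unlikely to drive your result, and an alignment plus linear-specific qPCR on the same RNA will check it cheaply.

Incomplete depletion matters more for the size of the effect. You are comparing normal cells with cells retaining some circle, including any that escaped transduction. As a rough illustration, if complete loss raised yield fourfold, but only 70% of cells lost the circle, you would measure about 3.1-fold. Four days is a reasonable interval even for a stable circle, since the hairpins direct its cleavage. Your qPCR will show how much remains, although it cannot supply an exact correction because restriction need not scale linearly with abundance.

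Leftover inoculum could also pull the ratio towards one, since eight hours is fairly early in virus release. It would need to be an appreciable share of the control titre, which is unlikely if you wash well after adsorption. A sample taken just after washing will show that background.

I would expect your ratio to give the right direction, above one if the circle restricts infection, and to be a somewhat conservative estimate of the effect of removing it entirely. With strong depletion and agreement between hairpins, it should be a reasonable approximation. Matched lentiviral dose and replating deal with the main transduction and cell-number differences. Report it as the change in roughly single-cycle infectious yield at the measured level of knockdown.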